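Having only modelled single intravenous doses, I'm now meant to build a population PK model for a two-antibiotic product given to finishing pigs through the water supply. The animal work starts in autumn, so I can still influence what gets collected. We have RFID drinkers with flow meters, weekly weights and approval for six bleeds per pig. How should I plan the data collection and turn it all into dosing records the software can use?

Treat each drinking bout as a small oral dose: volume multiplied by the drinker concentration at that time. Assay both antibiotics at the nipple at the start, middle and end of each stock batch, since they may dissolve and degrade differently. Don't infer one from the labelled ratio: a poorly soluble ingredient such as trimethoprim can arrive far below target while its partner is on target, even from uniform-looking stock. The model would mistake that missing dose for low bioavailability.

Before autumn, pilot a few pigs to calibrate meters, measure spillage, synchronise clocks and confirm that both drugs reach the nipples. Log stock changes, feeding and exact bleed times. Stagger the six bleeds between pigs, with roughly one during initial uptake, three across later daily peaks and troughs, and two during washout. Check that schedule by simulation.

Build one row per bout per drug, containing ID, TIME, AMT from its own measured concentration, EVID=1 and CMT for that drug's absorption depot. Plasma results get separate rows with DV, EVID=0 and a flag for values below quantification. Merge visits less than about five minutes apart, subtract estimated spillage and interpolate the weekly weights. If runs are slow, use hourly totals. Fill RFID outages from that pig's usual pattern, and keep recording after medication stops, because the pipes still hold drug.

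Start with one compartment per drug, first-order absorption and allometric weight scaling. You'll estimate CL/F and V/F, with unmeasured spillage absorbed into F. If possible, add a small gavage group to anchor absorption, or an intravenous group for absolute bioavailability.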